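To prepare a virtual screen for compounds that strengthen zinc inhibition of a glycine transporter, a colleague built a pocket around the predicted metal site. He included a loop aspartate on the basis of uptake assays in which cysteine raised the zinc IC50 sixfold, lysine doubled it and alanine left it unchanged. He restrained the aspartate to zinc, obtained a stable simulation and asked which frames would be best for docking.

The unchanged alanine curve means this pocket may be built around the wrong residue. It doesn't exclude contact, but the other mutants cannot establish one, since cysteine can create a new bond and lysine can act remotely. The restrained simulation merely repeats his assumption. Before choosing frames, he should mutate other candidates, look for a zinc-bound structure and rerun without imposed zinc bonds, remembering that stability is not proof. Findings on such sites are mixed across labs, so those checks should determine whether the aspartate stays in his docking model.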